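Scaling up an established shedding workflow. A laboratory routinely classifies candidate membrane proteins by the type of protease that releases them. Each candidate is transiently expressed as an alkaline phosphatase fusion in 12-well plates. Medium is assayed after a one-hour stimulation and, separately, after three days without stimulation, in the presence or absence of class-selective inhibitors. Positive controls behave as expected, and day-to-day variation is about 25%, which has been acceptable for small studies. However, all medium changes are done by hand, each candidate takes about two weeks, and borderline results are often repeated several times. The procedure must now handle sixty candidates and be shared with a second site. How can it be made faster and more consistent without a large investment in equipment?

Move to 96-well plates and test candidates in batches, using a multichannel pipette and reverse transfection from master mixes. For HEK293-type cells, start with 20,000 to 30,000 cells and 50 to 100 ng DNA per well, seeding fewer for long collections. Coat with poly-D-lysine to limit losses during washes and fill edge wells with buffer. Running both arms in parallel in triplicate should allow ten to twelve candidates a week once constructs are ready.

For consistency, measure phosphatase in both medium and lysate, and express release as a fraction of the total, which corrects for transfection and cell number. Kinetic readings at 405 nm with p-nitrophenyl phosphate help keep measurements linear. Include a reference substrate and untransfected wells on every plate.

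Try shortening the three-day arm to overnight, which reduces inhibitor decay, toxicity and evaporation. First compare formats using five or six classified candidates, including slow shedders, because prolonged basal release may involve different proteases. Keep three days for those that need it.

Set decision rules beforehand to stop open-ended repeats. For example, after two independent runs, call over 50% inhibition sensitive and under 25% insensitive. Anything intermediate or discordant gets one more run, then is reported as partial or unresolved.

An insensitive or partial result in the three-day arm does not exclude ADAM17, because BB-94 and GM6001 can miss its contribution to prolonged basal release even when replaced daily. How often is unclear, so before assigning a class, test these candidates as one batch in two verified, stable ADAM17 knockdown lines against a non-targeting control.

Give the second site the same cell bank, plasmids, serum lot, inhibitor aliquots, plate maps and analysis sheet, and have both sites classify a small blinded panel before dividing the sixty.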